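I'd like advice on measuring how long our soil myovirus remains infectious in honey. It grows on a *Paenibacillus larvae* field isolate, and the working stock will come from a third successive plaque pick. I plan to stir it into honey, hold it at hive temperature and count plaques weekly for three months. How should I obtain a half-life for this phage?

First establish whose plaques you will be counting. A soil myovirus stock on a host identified as *P. larvae* has proved to contain two unrelated phages despite three purifications, and your counts would lump such a pair together.

Sequence the stock going into the honey, assemble all reads de novo and inspect each well-covered contig. If you see one phage genome without mixed bases, fit log titer against time and assign that phage the half-life. Otherwise, report the mixture's survival until you can separate the members, verify them and rerun each in honey.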